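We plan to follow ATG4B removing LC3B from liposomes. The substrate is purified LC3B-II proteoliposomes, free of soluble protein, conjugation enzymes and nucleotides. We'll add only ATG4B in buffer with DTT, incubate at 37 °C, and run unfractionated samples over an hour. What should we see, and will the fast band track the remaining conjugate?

Letting one band stand for one species is risky if a relative can share its mobility, because the relative swells the count. In LC3B conjugation reactions, ATG7 and ATP make a soluble AMPylated form that can run with LC3B-II and exaggerate lipidation.

Your tubes contain neither ATG7 nor ATP, and the substrate brings no soluble intermediate with it. Released LC3B therefore cannot become AMPylated.

Expect the fast band to fade as the slower LC3B-I band grows, at a rate you will have to measure. Stop each time point directly in hot sample buffer, stain within the linear range, and plot the fast band divided by both bands together as the fraction still lipidated.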